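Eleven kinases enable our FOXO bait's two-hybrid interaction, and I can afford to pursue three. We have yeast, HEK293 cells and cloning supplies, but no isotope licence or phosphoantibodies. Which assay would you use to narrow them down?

I'd coexpress tagged FOXO with each kinase in HEK293 cells and run Phos-tag westerns, which need only a tag antibody. Start with 6% acrylamide and 25 to 50 µM Phos-tag, and wash with EDTA before transfer. Serum-starve and briefly inhibit PI3K to reduce background from endogenous AKT, omitting the inhibitor for PI3K-dependent candidates.

Retest hits against kinase-dead versions, and confirm that lambda phosphatase collapses the shifts. Pursue the three with reproducible, activity-dependent shifts, favouring those that also increase partner binding or change FOXO localisation. A shift doesn't prove direct phosphorylation.

If full-length FOXO smears, use a shorter fragment. If Phos-tag is unaffordable, repeat the yeast assay with dead kinases and FOXO phosphosite mutants, prioritising kinases that need both their activity and the sites. Before dropping one whose dead mutant still gives growth, compare FOXO's partner binding with active, dead and no kinase in HEK293. A kinase that bridges bait and prey can mask its own catalytic effect in yeast.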